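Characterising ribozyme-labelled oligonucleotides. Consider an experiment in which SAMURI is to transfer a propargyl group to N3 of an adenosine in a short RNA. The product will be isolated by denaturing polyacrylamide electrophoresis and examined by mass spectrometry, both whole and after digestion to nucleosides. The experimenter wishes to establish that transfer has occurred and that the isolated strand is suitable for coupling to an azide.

The correct reference mass depends on the stage of preparation. Directly after a one-hour reaction, the product exceeds unmodified RNA by 38 Da. Following gel purification, the excess is 28 Da, and the strand remains reactive in click chemistry. Applying the first value to the purified sample therefore mistakes success for failure.

Spectra should be recorded at both stages against an unmodified control. In digests of purified RNA, the ion to extract is m/z 296.13. The product is missed at the conventional 306.12, and guanosine conceals it in the ultraviolet trace.

Masses and reactivity suggest that hydrolysis opens the alkylated ring to give a +56 Da intermediate, which then sheds a formyl group. It is not established whether the workup accelerates conversion, so aged or gel-free samples should be examined for all three masses. Nor has the behaviour been established for long RNAs or within cells.

Suitability for coupling is tested by a copper-catalysed reaction with biotin azide, with unclicked product as the gel reference. Material at +28 Da that gives a shifted band should be retained for labelling.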